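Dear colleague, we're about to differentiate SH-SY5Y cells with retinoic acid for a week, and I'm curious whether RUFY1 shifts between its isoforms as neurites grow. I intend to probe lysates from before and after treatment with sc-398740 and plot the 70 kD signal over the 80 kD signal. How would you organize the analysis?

That ratio could announce an isoform switch when only the long form has changed. In HeLa lysates, sc-398740 detects long RUFY1 at 80 kD, but the 70 kD band is non-specific and outlasts knockdown, despite having the short isoform's size. Its behavior in SH-SY5Y is untested, so assume the same unless knockdown clears that band in your cells.

For this experiment, drop the ratio. Quantify the 80 kD band against α-tubulin, compare differentiated with untreated cultures, and describe the result as a change in long-isoform RUFY1.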